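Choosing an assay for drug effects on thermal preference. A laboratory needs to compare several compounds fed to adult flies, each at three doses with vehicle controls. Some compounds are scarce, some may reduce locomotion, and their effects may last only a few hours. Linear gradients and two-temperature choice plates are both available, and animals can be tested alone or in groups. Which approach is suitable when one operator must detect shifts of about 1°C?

Use a linear gradient with automatic photographs, since it measures shifts directly in degrees. Small groups are the safer default when locomotion may be impaired.

- Start with 15 to 20 flies per group on an 18 to 32°C gradient for 30 minutes, taking the median position over the last ten and converting it to temperature.
- Treat each group as one replicate. If the standard deviation between groups is 0.7°C, about nine per condition gives 80% power for 1°C, before allowing for multiple comparisons.
- Stagger feeding so that every group is tested at the same interval after dosing, chosen from a short pilot. Use dye to confirm intake.
- Interleave doses and vehicle within a consistent daily window, since the daily rhythm in preference is as large as the target effect.
- Check movement at uniform temperature and alternate loading ends, because sluggish flies can collect in the cold and mimic a preference.

For scarce or short-acting compounds that spare walking, test flies singly. A lone fly settles in about three minutes, so one reading each gives 24 to 30 replicates per lane in two hours. Individuals vary more than groups, so estimate numbers from a pilot. Dosed flies may settle later, so first compare 3, 10 and 20 minutes.

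To save compound, screen the top dose that leaves walking intact, then run the full series on hits. Capillary feeding needs only microliters.

Tracked single flies are better for the most sedating compounds, ideally in parallel lanes, because stalling is visible. Choice plates suit a quick screen or confirmation in slow flies, as the distances are short, but they give no shift in degrees.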